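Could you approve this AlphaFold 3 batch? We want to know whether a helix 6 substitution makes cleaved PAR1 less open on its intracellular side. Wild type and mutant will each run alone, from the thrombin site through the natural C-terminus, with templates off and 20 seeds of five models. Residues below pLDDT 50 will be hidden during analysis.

One thing gives me pause: a molecule run "alone" may bring something that fills its own binding site, and then it behaves as though a partner had been added. Purified nutrient-binding proteins can seem indifferent to their true ligand, probably because they already hold some from the host cells.

Your receptor brings its disordered tail, which AlphaFold 3 can bury in the effector cavity. This would probably push both versions toward open, so you could dismiss a substitution that matters. Hiding the tail leaves its influence on the helices intact.

Please cut both input sequences at the same point just after helix 8, and compare mutant with wild type using those predictions. Keep your sampling, verify that helix 8 remains folded, and try a second boundary a few residues away to see that the answer holds.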